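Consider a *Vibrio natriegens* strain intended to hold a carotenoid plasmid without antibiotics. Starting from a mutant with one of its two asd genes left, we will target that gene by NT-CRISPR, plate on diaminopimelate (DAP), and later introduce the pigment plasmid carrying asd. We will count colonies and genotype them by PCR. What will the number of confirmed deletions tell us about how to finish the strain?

A hasty reading would blame a count of zero on the editing. Yet a mutant is counted only if it is both made and recovered:

Expected mutants = N × e × r.

Here N is the number of cells treated, e is the fraction edited, and r is the fraction of edited cells that form colonies. One count cannot separate e from r. Nor can we assume that DAP keeps r high, because deleting this species' last asd yields no mutants despite DAP. That finding rests on limited work in one strain and is unexplained.

We therefore hold N and the editing reagents constant and vary the rescue. One parent carries empty vector and receives DAP, lysine, threonine and methionine. The other carries asd without the guide target or homology arms. With similar e, the PCR-confirmed chromosomal deletions give:

Fed count / complemented count ≈ r(fed) / r(complemented).

DAP-dependent fed mutants show that feeding is usable. Two zeros leave the ratio undefined and call for checking editing and asd expression, since complementation is itself unproven here. If only the complemented count is positive, we finish the strain from those clones.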